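A sleep researcher would naturally assume that two drugs giving equal readings in a pressure-sensing cage give equal sleep. But the cage scores stillness and regular breathing, and especially flatters a sedating antihistamine, probably by counting quiet wakefulness. Whenever something incidental raises a score, the condition with more of it gets undeserved credit.

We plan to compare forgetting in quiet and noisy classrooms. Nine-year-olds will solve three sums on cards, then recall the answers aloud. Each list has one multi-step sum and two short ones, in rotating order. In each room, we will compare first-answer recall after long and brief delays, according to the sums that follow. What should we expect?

These conditions differ in the items remembered as well as the delay, and an easier item can pass for better retention. Recall is our cage reading, and the answer's origin is our quiet wakefulness. First answers with long delays all come from short sums, while those with brief delays all come from multi-step sums. Expect forgetting to look too small, or even reversed.

Children recall multi-step answers worse even with position balanced, although holding an answer begins only after its sum is finished. Sleep can be verified with a second instrument, but here the lists must change.

1. Set each sum's length independently, letting the number of long sums vary.
2. Compare delays only at matching position and own-sum length.
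3. Estimate the own-sum cost and forgetting separately in each room.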